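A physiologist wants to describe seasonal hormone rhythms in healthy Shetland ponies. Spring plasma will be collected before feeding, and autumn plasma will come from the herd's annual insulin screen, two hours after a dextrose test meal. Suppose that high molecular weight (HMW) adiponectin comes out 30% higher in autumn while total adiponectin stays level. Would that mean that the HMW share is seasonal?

Write a pony's two-hour value as R × M, where R is its resting concentration and M its fold change during the test. Then:

Observed ratio = (autumn R / spring R) × M.

Across horses and ponies, the test-day median rises roughly 1.2- to 1.5-fold, without detectable change in total adiponectin. A ratio of 1.3 therefore requires no seasonal effect. Nor can a constant replace M, which varies, with about a third of animals showing no rise. Remove M by sampling before the meal in both seasons, after three hours without hay or concentrates.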